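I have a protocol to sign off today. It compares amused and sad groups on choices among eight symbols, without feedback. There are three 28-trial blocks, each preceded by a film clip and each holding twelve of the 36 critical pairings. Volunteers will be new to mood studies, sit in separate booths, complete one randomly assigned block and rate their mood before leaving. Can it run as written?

Three clips with the key trials shared evenly makes me pause, because a stimulus tends to achieve less in someone who has already met it. When people are re-induced block after block, their ratings can keep responding while the effect on their choices dwindles. Pooling three such blocks may sacrifice a third to a half of it.

But that requires the same person to reach a second block. Here everybody does one and goes home. Whichever block they draw, their critical choices come in a short run after their first and only induction, so no later, weaker blocks enter the average.

I'll leave twelve critical pairings in each block, pool all three for the usual group comparison, and approve the protocol unchanged.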